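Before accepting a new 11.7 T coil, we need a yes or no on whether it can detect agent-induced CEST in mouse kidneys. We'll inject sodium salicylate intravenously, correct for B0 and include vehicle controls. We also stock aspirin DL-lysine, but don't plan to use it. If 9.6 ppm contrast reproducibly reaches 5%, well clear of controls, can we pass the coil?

You are judging a system using only the directly detectable compound. That can understate what is achievable, since a quickly activated precursor may reach tissue better. Aspirin DL-lysine, though initially silent, gives roughly triple the kidney contrast of equimolar salicylate, possibly for this reason.

That would matter if you called 5% the maximum, or rejected the coil over a faint response. But you are asking whether detection is possible, and supposing a clear positive. Aspirin might well be brighter in your mice, and the answer would still be yes.

Run the salicylate test as planned, and pass the coil on that result.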